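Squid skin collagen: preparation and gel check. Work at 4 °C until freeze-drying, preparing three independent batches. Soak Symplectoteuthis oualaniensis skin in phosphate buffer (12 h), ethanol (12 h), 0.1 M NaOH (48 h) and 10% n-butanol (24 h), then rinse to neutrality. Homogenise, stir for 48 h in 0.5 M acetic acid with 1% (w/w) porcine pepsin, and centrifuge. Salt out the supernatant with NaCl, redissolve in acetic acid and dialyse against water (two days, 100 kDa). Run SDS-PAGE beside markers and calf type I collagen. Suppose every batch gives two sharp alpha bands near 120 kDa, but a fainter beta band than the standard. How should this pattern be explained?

The alpha bands are single collagen chains, while the beta band consists of two chains joined by a covalent cross-link that survives heating in SDS. A fainter beta band, relative to the alpha bands in the same lane, therefore means that fewer chains remain linked in pairs. These cross-links mostly involve the telopeptides, the short non-helical ends of the molecule. Pepsin solubilises collagen by trimming those ends, so chains that would have run as dimers now run as monomers of nearly full length.

Could pepsin also have attacked the triple helix, making the weak band a sign of extraction damage? The helix would first have to loosen, since it resists pepsin well while folded. Squid collagen is less heat-stable than calf collagen, but it unfolds at very roughly 25 to 30 °C, far above the 4 °C used for digestion. The gel provides a check too. Cleavage within the helix would give smaller fragments, and digestion of unfolded chains would leave a smear or remove the alpha bands along with the beta band. Although a denaturing gel does not display folding directly, unfolded chains would hardly survive 48 hours with pepsin as sharp bands near 120 kDa in all three batches. Helix damage is therefore not a credible explanation.

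The calf standard also comes from a different animal and preparation, so its degree of cross-linking need not match. Squid skin may have had fewer stable cross-links to begin with, which would push the pattern in the same direction.

The pattern is that of pepsin-solubilised, type I-like collagen, with alpha 1 and alpha 2 chains whose helical regions are intact. The fainter beta band reflects fewer cross-linked dimers, as expected after telopeptide removal.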